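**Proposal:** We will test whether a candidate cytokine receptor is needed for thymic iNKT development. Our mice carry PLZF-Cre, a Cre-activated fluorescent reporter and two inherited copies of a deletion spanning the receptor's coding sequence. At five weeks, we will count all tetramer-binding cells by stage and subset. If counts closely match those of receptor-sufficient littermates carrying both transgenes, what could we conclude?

**Review:** The argument runs from an unchanged population to a dispensable gene. Such arguments fail when removal is late or patchy, because cells that retain the product can mask the need for it. With floxed Il2rb, PLZF-Cre leaves undeleted cells and residual protein, which probably explains why iNKT populations look normal despite a severe germline defect.

That requires a working gene to begin with, however. Your animals have none from conception, and Cre merely switches on the colour. No cell can escape or carry receptor over from a precursor. Proceed as written. Given reasonably narrow confidence intervals, conclude that normal thymic iNKT numbers, stages and subsets can develop without this receptor.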